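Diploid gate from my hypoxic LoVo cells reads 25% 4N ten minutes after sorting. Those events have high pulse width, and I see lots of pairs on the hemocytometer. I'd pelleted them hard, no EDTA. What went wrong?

Your 4N events are almost certainly doublets. Two G1 cells stuck together carry the same DNA signal as one 4N cell but take longer to cross the laser, hence the high pulse width. Ten minutes is far too short for DNA replication, and LoVo cells readily stick together when pelleted hard without EDTA.

To confirm, reanalyze the file you already have, plotting DNA width against area and gating on the narrow events. If 4N falls to a few percent, the sort was fine and the cells are usable.

For the next run, I would change the handling as follows:

- Check purity on an aliquot straight from the collection tube, before any spin, with the same singlet gates used for sorting.
- Keep cells cold in calcium- and magnesium-free PBS with 1 to 2 mM EDTA and 0.5 to 1% BSA. Collect the purity aliquot into this too, since complete medium restores calcium-dependent adhesion.
- When you need to pellet, use about 200 g for five minutes, flick the pellet loose before adding buffer, and pipette gently.
- Filter through 35 to 40 µm mesh just before running. Pairs can pass through, so check on the hemocytometer as well.
- If the suspension is stringy, DNA from cells killed by hypoxia is contributing. Treat with about 100 µg/mL DNase I for 10 to 15 minutes in buffer containing magnesium and calcium, then wash into EDTA, which would otherwise inhibit the enzyme.

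If a narrow 4N peak remains in the unspun sample, sort a few hundred of those events onto a slide. Pairs mean your width gate is too generous. Single or binucleate cells suggest carryover or incomplete dye loading that let 4N cells into the diploid gate, so flush the line before reanalysis, stain to equilibrium and sort more slowly in purity mode.

Disperse the current cells and recount before seeding an assay, because pairs will distort both cell numbers and colony counts.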